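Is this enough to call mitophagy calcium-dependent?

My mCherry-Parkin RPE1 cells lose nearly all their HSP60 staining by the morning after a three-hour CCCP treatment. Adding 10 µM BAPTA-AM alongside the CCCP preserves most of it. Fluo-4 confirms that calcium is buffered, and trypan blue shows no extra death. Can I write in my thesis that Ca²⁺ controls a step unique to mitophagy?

Not yet. That concentration can shut down autophagy generally, which also preserves HSP60, and neither control would reveal it.

Run 0, 2.5, 5 and 10 µM chelator, each ± CCCP and ± bafilomycin A1 (200 nM, roughly 2 h). Blot for LC3-II, correct for loading, and subtract each bafilomycin-free value from its treated partner. That difference is flux. Rescore HSP60 at a dose that keeps flux near the chelator-free control. Your likeliest choice is 5 µM, though support is limited, so confirm it. If inhibition always comes with reduced flux, chelation cannot support your claim.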